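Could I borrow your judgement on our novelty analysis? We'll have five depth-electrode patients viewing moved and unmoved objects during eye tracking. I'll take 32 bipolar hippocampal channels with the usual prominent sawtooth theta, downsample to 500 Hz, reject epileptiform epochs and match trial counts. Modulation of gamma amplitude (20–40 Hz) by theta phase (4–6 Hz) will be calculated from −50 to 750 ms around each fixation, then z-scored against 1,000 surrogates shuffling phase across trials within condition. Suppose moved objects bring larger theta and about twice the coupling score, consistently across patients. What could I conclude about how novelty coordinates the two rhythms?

The sawtooth shape matters here because a sharp-edged wave contains harmonics. For 5 Hz theta, the fourth through eighth fall at 20–40 Hz, exactly your gamma band. Filtering turns each steep edge into a burst of apparent gamma at a fixed theta phase, even when no second rhythm exists.

This could easily be large enough. Harmonics grow with theta amplitude, so larger theta lifts them further above the background and also improves the phase estimate. With prominent sawtooth waves, that could double the score without any change in shape, and do so in every patient. Bipolar referencing retains locally generated waveforms, and matching trial counts does not match amplitude.

Your surrogates will not remove it either. Shuffling across trials breaks the link between each theta wave and its own sharp edge, so the artefact beats the null just as real coupling would. Only the part consistently timed to fixation survives the shuffle.

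You could conclude that moved objects bring larger theta and more theta-locked 20–40 Hz energy, but not that novelty coordinates two rhythms. Larger sawtooth theta is a sufficient and likely explanation. To go further, compare conditions matched for theta amplitude and cycle sharpness, check bicoherence for a harmonic series, and look for genuine multi-cycle gamma bursts in the raw traces. Also run your pipeline on simulated theta with each condition's shape and amplitude, plus realistic noise but no gamma. Only a difference beyond that would support a coupling claim.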